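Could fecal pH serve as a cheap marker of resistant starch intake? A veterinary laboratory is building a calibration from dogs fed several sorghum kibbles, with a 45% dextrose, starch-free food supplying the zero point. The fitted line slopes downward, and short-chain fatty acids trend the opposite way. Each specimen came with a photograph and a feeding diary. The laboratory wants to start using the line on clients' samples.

A fitted slope is Σ(x − mean x)(y − mean y) ÷ Σ(x − mean x)², where x is resistant starch and y is pH. Points at the extremes of x therefore pull hardest, and anything that raises pH at zero tilts the line downward.

Here, zero also means a heavy sugar load. That can cause diarrhea, probably by osmosis, raising pH by around a unit, depressing fatty acids and shifting bacteria. The calibration could simply be detecting illness.

So begin by scoring the photographs from 1 (liquid) to 5 (hard), with 3.5–4 as the target. Review moisture, appetite and weight too. If the zero diet caused diarrhea, report this and refit using only tolerated foods and their assayed resistant starch. A slope that disappears was probably created by the control. Across low levels, a fourfold increase may scarcely affect total acids or microbiota, so a useful marker may need a wider range.

Experience elsewhere is mixed. Check the line against a piloted, digestible starch baseline before using it.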